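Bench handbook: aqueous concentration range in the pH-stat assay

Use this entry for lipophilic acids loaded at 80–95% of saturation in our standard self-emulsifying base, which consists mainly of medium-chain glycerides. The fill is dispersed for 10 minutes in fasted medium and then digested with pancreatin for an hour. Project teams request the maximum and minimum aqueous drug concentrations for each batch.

1. Pilot new compounds at working loading and enzyme activity, sampling during dispersion and at 5, 10, 15, 30 and 60 minutes. The default timing derives from just one acid and its salts.
2. Draw the maximum sample just before pancreatin goes in. Fine droplets stay in the supernatant, so almost all drug can count as aqueous.
3. Draw the minimum sample about 5 minutes later, or at the pilot's lowest point. **Do not substitute the endpoint.** Drug lost early to dense oil and precipitate partly returns, hiding the trough.
4. Inhibit lipase immediately, or the sample will keep changing.
5. Spin both at 9,800 g and 37 °C for 15 minutes. Avoid the oil above the pellet, which would inflate the reading.
6. Assay an unspun aliquot to obtain 100 × aqueous / total concentration, correcting for enzyme and titrant dilution.
7. Confirm that the maximum approaches the total and the minimum lies well below. Otherwise, revisit the time course. Lipophilic salts at roughly 10% by weight or more can oil out before digestion begins.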